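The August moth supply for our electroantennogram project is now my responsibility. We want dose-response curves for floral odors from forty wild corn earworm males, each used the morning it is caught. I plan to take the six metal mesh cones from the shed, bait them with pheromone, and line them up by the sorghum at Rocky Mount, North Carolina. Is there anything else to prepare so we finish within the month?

I need to think about how the traps look. I'd have guessed that was irrelevant for a nocturnal insect, but males home in by sight along with smell, and at field edges like ours plain mesh catches fewer than mesh wrapped in white cheesecloth.

How much time could that save? Catches can rise about 1.4-fold, 1.8-fold or fivefold. Since the reason for those differences isn't understood, I'll treat fivefold as luck and leave it off the calendar.

I need enough white and yellow cloth for two complete traps each, collectors and cones alike. Yellow earns a place because it can tie with white or pass it. I'll use dyed, fixed fabric and leave detergent out of the wash.

The first six nights can feed the recordings while I compare. I'll make two groups of white, yellow and plain traps at 20 m intervals, cycle positions every evening, switch lures between traps, and note each type's portion of every morning's haul.

On day seven, all six get a wrap that has dependably outcaught plain mesh. Without such a winner, they all run plain.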